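A count of dendritic cells from an inflamed mouse lung can stay level after days of treatment meant to remove them. The treatment does work: conventional types of these immune cells fall. But an inflammatory type, counted in the same category, rises enough to fill the gap.

Yeast with partly unprotected chromosome ends offer similar false reassurance. The culture can grow normally, because growth reflects typical cells, while a damaged minority generates most mutations. The biology differs, but in each case a measure of the whole conceals a part that behaves differently.

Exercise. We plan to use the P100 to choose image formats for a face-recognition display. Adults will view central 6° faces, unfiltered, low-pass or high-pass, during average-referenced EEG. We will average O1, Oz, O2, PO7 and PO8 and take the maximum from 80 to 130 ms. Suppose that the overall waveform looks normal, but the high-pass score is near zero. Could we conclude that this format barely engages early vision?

Solution. The electrode average resembles the cell count, since its members can move in opposite directions. Such high-pass faces can evoke a negative peak at O1, Oz and O2, probably an overlapping response to fine detail, which would offset a lateral positivity. The overall waveform resembles the growing culture, with two positive conditions outweighing the exception. A score near zero could therefore conceal two substantial responses, and we might reject a useful format.

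The conclusion does not follow. Since laboratories report differing patterns, test for reversal by plotting every format at each of the five sites. Remeasure all formats at PO7 and PO8, after confirming positive peaks there. The high-pass P100 may prove smaller or larger, earlier or later, and a 130 ms limit could miss it. Use 60 to 140 ms, widen it for all formats if picks gather at the edge, and verify that each pick comes before the N170.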